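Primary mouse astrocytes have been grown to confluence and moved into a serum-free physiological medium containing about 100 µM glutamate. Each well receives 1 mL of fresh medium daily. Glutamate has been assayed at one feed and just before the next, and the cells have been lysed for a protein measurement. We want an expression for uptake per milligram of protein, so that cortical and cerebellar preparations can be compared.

Take the rate from the first hours after feeding. The reason follows from a mass balance on the well.

Let the volume be V mL, the cell protein P mg and the starting concentration C0 µM. Since 1 µM equals 1 nmol per mL, the well contains C0 × V nmol. While cells remove glutamate at a roughly steady q nmol per hour per mg, the concentration follows

C(t) = C0 − s × t, where s = q × P / V.

This line cannot continue below zero. It bends and flattens near the depletion time, T = C0 / s, which grows roughly in proportion to medium volume per cell.

If T is shorter than a day, the final concentration is almost zero, and the endpoint calculation gives

apparent uptake = C0 × V / (24 × P).

Notice that q has vanished. The expression describes the supply per milgram of protein and provides only a lower bound on uptake.

Patient-derived glioblastoma monolayers, which share astrocytes' glutamate transport machinery, can have a T of about 3 hours in this kind of medium. Daily feeding then leaves about 21 hours near zero, and the endpoint returns just 3/24, or one eighth, of the true rate. Laboratories disagree on how widely this holds, so determine T for your astrocytes.

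1. At the usual density and volume, sample cultures and cell-free wells at 0, 0.5, 1, 2, 3, 6 and 24 hours.
2. Subtract cell-free changes and fit the initial straight segment to obtain s.
3. Require several points well above the detection limit and a slope that holds when the last is removed. Failing that, sample earlier or increase V.
4. Calculate q = s × V / P and T = C0 / s, and compare preparations within this early window.
5. Assay glutamine too, since some glutamate may be converted and released in that form.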